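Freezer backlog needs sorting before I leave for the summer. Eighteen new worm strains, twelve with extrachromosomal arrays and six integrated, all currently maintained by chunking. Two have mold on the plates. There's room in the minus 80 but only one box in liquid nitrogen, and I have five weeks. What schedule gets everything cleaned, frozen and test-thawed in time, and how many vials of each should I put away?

Freeze six vials per strain: one to test, three for the minus 80 and two for nitrogen (36 fit in one box).

In week one, bleach the moldy strains, keeping the originals sealed separately. Start three or four plates per strain, picking marker-positive worms for the arrays, since chunking lets them get lost.

In week two, freeze freshly starved, L1-rich plates in 15% final glycerol, cooling slowly in Styrofoam at minus 80. The cleaned pair can follow a week later.

Test-thaw in week three, or four for that pair, checking for fertile survivors with marker-positive offspring. Refreeze failures immediately, leaving week five for retesting and moving vials to nitrogen. Keep every strain growing until it passes, and leave a box map with a labmate.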